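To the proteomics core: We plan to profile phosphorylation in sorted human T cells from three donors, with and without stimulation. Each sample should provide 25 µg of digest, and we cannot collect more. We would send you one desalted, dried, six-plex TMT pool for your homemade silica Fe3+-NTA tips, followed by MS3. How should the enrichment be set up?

Thanks for the details. Your material will reach the capture step already chemically modified, which affects our choice. On a small molecule, even a modest addition makes up much of the surface, and can create contacts or spoil them. Chemists who fish for RNA with small probes meet this when a preattached retrieval tag brings down unrelated transcripts, probably by sticking to them weakly.

For your peptides the addition is TMT, and experience shows that the trouble is too little binding. Labeled phosphopeptides tend to end up in the flow-through of both Fe3+-NTA and TiO2. Even 6% acetic acid, fine for unlabeled digests, could waste irreplaceable donor material. The acid may compete for the iron, though that is unproven.

We will therefore equilibrate and load in 0.5% acetic acid, at about pH 3, without acetonitrile. The stringent wash, 1% trifluoroacetic acid in 80% acetonitrile, comes after binding. We will then rinse with loading buffer, elute with 200 mM ammonium dihydrogen phosphate and desalt. Please send a labeled practice pool from a cell line first, so that we can measure recovery with TMT-labeled standards added before and after enrichment.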